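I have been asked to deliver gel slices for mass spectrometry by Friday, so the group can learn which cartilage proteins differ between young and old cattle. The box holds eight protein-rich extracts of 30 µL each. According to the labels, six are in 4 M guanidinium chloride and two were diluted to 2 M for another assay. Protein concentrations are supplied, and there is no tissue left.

The identifications depend on having resolved lanes to cut. Guanidinium will precipitate the dodecyl sulfate and upset stacking, so I cannot just load these and walk away. Cleaning up every tube would cost time and possibly material, though, and at about 3 M it should be unnecessary. Enough SDS-coated protein probably enters the gel early, leaving the solid behind.

First I need equal salt, so that neighboring lanes behave alike. A volume V at molarity C above 3 takes V(C/3 − 1) of water, which is 10 µL for each 4 M tube. Weaker samples take V(3 − C)/5 of 8 M stock, which is 6 µL for each 2 M tube. I will recalculate the protein concentrations before matching loads.

Next I will combine four volumes of sample with one of 5× Laemmli buffer, giving 2.4 M guanidinium, then boil and load a Laemmli gel straight away.

The start of the run needs my full attention. I will set 80 V and wait until I see both precipitate in the wells and dye inside the stacking gel. Rinsing sooner could wash my samples away. Then I will cut the power, flush each well, and put fresh running buffer in the gel compartment to remove the blockage and excess salt. After that I can complete the run and stain with Coomassie.

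Before cutting, I want even lane widths and distinct bands from top to bottom. Distortion would send me back to the salt calculations and a smaller loading volume. Faintness would mean checking the input and flushing a little later. Ethanol precipitation is my reserve for persistent trouble or overly dilute extracts.

Support for this procedure is thin, so I will rehearse with a known protein mixture, with and without guanidinium, in lanes far apart. That should expose losses or shifts. I will not report absolute amounts from these slices.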